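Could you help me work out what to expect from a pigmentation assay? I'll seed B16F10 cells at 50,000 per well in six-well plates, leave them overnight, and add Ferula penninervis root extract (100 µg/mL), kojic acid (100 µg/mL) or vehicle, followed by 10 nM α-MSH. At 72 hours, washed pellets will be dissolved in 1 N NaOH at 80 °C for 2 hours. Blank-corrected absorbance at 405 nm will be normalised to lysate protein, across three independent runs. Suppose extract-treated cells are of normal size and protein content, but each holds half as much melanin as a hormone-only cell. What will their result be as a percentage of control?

A B16F10 cell attaches overnight, meets the extract and then α-MSH, and spends three days dividing and making pigment. It may release some melanin or slow its growth as the well fills, but the stated halving describes what it holds at harvest, and protein normalisation accounts for cell number. Washing leaves that pigment inside its melanosomes. Hot alkali then stops synthesis and dissolves the melanin equally in both groups.

The cell could also carry extract compounds into the pellet, where they might absorb at 405 nm. To lift the result from 50% to 60%, they would need to contribute a tenth of the strongly pigmented control's absorbance. That is unlikely after the medium is removed and the pellet washed. Non-melanin cell material also absorbs slightly and is not removed by a reagent blank, but should be minor beside hormone-stimulated pigment.

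With half the melanin and unchanged protein per cell, absorbance per unit protein is halved. The extract-treated cells should read about 50% of the α-MSH-only control, perhaps a few points higher because of residual background.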